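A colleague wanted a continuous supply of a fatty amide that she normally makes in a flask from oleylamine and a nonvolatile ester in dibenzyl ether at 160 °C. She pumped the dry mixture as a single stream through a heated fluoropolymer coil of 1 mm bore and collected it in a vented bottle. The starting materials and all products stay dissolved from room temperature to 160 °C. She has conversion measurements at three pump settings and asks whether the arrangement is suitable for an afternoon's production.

Her arrangement is suitable. A single hot stream causes trouble when it generates solids, as in ceria synthesis, where the tubing clogs. There it helps to feed water alongside and let it boil, because the steam apparently pushes the reacting droplets through. In her mixture, however, everything remains in solution, even after cooling, so there is no deposit for steam to clear. Water would only complicate the timing and workup. She should keep the single feed, choose the fastest setting that gives acceptable conversion, and sample occasionally as usual.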